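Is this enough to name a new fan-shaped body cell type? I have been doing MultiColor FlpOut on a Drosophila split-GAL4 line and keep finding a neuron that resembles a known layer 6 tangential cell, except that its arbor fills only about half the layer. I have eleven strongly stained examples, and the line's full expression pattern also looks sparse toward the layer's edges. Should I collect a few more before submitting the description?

More examples from that line will not settle it. A split-GAL4 line can apparently truncate the arbors it labels, so you could be seeing the known cell, shortened, eleven times. Strong staining argues against overlooked branches but cannot establish normal growth. The full expression pattern depends on the same driver, so it is no independent check.

Here is what to do. Steps 2 and 3 matter most.

1. Calculate coverage for each cell as arbor width divided by layer width, and locate its edges against a neuropil counterstain. Variable endpoints that ignore anatomical boundaries are suspicious. Consistent endpoints still do not prove normality.

2. Measure other known types that your line labels, including in brains you rejected for having multiple cells. Compare them with the same types in other lines. If several are shortened only in yours, the line is implicated.

3. Find your neuron with another driver, preferably sharing neither hemidriver, using the same reporter and protocol. An electron microscopy reconstruction from another genotype also works. Identify the cell by its soma, tract and other arbors, since searching by width assumes the answer.

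4. If that source reproduces the half-width arbor, accept it. If the same cell spans the layer, use the full extent. If you cannot confirm either, describe the coverage as specific to your line and possibly underestimated, and run any model with both extents.

5. Report "eleven cells from one line" and call the form putative while it rests on that line. A short arbor alone should not define a type. Elaborate projections to different targets would be better evidence, whereas rarity may just reflect stochastic labeling.

Your cell could still be normal, as many neurons occupy only part of a layer. The evidence for truncation is qualitative and narrow, its frequency is unknown, and driver toxicity is only a suspected cause. Your own comparisons will have to decide.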